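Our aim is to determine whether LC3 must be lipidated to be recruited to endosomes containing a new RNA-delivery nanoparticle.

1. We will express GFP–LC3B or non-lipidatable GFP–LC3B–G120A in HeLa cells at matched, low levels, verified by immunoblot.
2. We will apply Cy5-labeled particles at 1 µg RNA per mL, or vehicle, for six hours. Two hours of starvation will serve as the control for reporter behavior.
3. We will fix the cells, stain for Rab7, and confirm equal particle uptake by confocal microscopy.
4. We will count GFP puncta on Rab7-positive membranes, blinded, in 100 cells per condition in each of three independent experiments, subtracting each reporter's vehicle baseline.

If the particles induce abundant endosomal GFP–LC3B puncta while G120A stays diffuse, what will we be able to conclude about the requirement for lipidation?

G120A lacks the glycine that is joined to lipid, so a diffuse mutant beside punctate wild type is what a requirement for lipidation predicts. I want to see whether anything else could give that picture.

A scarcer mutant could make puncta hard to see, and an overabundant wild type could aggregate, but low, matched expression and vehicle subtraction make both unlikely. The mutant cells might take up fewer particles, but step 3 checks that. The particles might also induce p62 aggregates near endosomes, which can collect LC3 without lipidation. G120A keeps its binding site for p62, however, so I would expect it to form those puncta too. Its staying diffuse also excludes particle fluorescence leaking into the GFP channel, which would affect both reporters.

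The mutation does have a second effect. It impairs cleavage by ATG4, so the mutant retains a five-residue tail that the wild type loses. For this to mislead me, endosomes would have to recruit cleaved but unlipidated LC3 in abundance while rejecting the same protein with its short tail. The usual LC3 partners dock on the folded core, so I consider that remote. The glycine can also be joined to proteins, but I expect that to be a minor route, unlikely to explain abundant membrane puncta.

So far I have treated the reporters as the only LC3 present, yet HeLa cells make and lipidate their own. Could that change what the mutant does? If endosomal binding sites are limited and merely favor lipidated LC3, the untagged protein could occupy them and leave G120A in the cytosol. A preference would then look just like a requirement. I cannot tell whether that happens here, and starvation will not settle it, since the particles may recruit LC3 by another route.

With the predicted result, I would report that G120A was not recruited in the presence of endogenous lipidated LC3 and leave the requirement open.

The deciding experiment is to repeat the comparison in parental and ATG5-knockout cells, with loss of LC3-II verified by immunoblot. Knockouts accumulate p62 aggregates, so each reporter needs its own vehicle baseline there. Induced endosomal puncta with both reporters in knockouts would show that lipidation is unnecessary. Loss of recruitment, despite normal delivery to Rab7 compartments, would support the claim that it is required.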